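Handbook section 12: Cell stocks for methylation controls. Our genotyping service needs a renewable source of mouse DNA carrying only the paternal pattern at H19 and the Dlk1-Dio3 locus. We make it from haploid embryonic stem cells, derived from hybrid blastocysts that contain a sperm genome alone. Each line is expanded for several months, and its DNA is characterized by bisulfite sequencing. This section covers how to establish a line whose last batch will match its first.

1. Put 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin in every medium from plating onward. This combination, a2i/LIF, avoids the MEK inhibition that strips imprints and yields more lines than serum/LIF alone.
2. Start zona-free blastocysts on fibroblast feeders in DMEM containing 15% fetal bovine serum, glutamine, nucleosides, nonessential amino acids and β-mercaptoethanol. Outgrowths need this serum stage to survive passaging.
3. **Withdraw serum for good after passage one or two.** Change to 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. Staying in the starting medium is convenient, but H19 and IG-DMR methylation would drift downward despite the inhibitors, making later batches unreliable controls.
4. Retain the feeders and sort haploid cells regularly. Long-term feeder-free growth is untested, and haploid cultures tend to become diploid.
5. Bisulfite-sequence both regions in each batch, since stability is known only for a few lines, to around passage 60.
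6. Assay Rasgrf1 separately before supplying DNA for that locus, because its imprint can still be lost.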